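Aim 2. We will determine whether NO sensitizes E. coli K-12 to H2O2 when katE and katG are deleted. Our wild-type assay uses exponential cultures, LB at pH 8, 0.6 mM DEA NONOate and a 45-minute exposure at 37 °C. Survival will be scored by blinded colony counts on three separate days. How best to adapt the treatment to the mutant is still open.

Comment. You are adapting an assay built around the target you will delete. Where a treatment has opposing effects, such a deletion shifts their balance, and the formerly strongest dose may show nothing.

Your 0.6 mM serves mainly to inhibit catalase. Sensitization through respiratory arrest needs only about 0.03 mM, and excess NO counters peroxide killing, possibly by binding iron. Reducing just the peroxide would therefore probably hide this route and credit everything to catalase.

State that both agents will be lowered, starting from 0.06 mM donor and 0.5 mM H2O2. Then test every pairing of 0, 0.06, 0.15 and 0.6 mM donor with 0, 0.25, 0.5 and 0.75 mM H2O2. Define sensitization as survival below the product of the single-agent fractions, and allow for it to fade as the donor dose rises.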